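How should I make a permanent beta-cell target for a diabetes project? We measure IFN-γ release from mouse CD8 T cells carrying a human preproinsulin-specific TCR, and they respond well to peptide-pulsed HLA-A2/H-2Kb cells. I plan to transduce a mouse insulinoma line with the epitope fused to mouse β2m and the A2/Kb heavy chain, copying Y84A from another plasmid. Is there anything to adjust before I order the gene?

Yes, order it with human β2m, leave tyrosine 84 alone, and add H74L (mature numbering). An A2/Kb single-chain trimer combining mouse β2m with Y84A can give no response even from a proven TCR. Swapping Y84A for a disulfide trap can fail just as completely.

Which of the recommended changes matters is unresolved, and support comes from a single epitope in other cells. Check yours by staining for human β2m, then comparing IFN-γ release against a matched irrelevant-epitope trimer, with your pulsed cells as the positive control.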